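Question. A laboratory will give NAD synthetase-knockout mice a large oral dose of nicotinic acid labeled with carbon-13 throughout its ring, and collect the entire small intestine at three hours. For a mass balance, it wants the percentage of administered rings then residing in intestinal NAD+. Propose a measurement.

Model answer. Following a tag through a blocked pathway raises a familiar risk: an effect goes unseen if it lacks the one sign being watched. Thus the worm regulator DAF-16 can support longevity while its customary reporter genes stay flat.

Here NAD+ may well rise unlabeled, probably because BST1 replaces the base of nicotinic acid riboside with endogenous nicotinamide. But that misleads only when label stands in for synthesis. This laboratory wants the whereabouts of the rings themselves, and a ring discarded on the way is correctly counted as absent.

Quantify labeled NAD+ by calibrated LC-MS, correcting for natural abundance. Scale to the whole organ, divide by the moles administered, and multiply by 100.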